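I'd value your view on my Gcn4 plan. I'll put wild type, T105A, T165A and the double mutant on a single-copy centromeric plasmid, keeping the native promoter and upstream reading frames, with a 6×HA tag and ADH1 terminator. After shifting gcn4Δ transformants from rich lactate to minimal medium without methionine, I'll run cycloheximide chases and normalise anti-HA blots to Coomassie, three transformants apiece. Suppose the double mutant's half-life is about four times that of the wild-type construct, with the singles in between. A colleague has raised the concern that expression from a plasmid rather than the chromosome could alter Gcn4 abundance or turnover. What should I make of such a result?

Your colleague's concern comes down to whether the plasmid makes enough extra Gcn4 to overload its degradation. A centromeric plasmid averages roughly one to a few copies per cell, you retain the native promoter and upstream reading frames, and there is no chromosomal contribution. I would expect at most a few times the normal abundance, roughly thousands of molecules, alongside some ten thousand proteasomes. The kinases and SCF-Cdc4 have less capacity, but they already cope with substantial natural Gcn4 induction, and saturation would tend to slow wild-type decay and narrow your difference. All four constructs also share the vector, tag and terminator, and each chase is measured against its own starting level. A fourfold artefact is therefore very unlikely.

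The other issue is timing. Wild-type Gcn4 can have a half-life of only a few minutes, so you need early samples and rapid quenching. Cycloheximide also depletes the short-lived cyclin Pcl5, which directs Pho85 to Gcn4, so degradation may slow during the chase. Both slow sampling and Pcl5 loss would tend to flatter wild-type stability and understate the contrast, so I would fit the early decay.

I would take the result as good evidence that T105 and T165 both contribute to Gcn4 turnover in this medium, with the double substitution stabilising the protein about fourfold. That fits phosphorylation-dependent degradation, although alanine substitutions alone do not demonstrate phosphorylation. The absolute half-lives apply to the tagged constructs under chase conditions, but you do not need chromosomal integration to trust the comparison.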